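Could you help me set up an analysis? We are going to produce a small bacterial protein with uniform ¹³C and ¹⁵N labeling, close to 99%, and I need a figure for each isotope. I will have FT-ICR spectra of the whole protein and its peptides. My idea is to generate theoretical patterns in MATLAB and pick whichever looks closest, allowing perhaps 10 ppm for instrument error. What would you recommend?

Drop the 10 ppm allowance, and validate your theoretical masses before anything else. With its abundances raised to nearly 100%, isotopicdist can stray by upward of 5 ppm on peptides and 15 ppm on proteins, much more than a properly calibrated FT-ICR does. A generous allowance also lets false answers through, since different ¹³C/¹⁵N combinations share a shape and differ only slightly in mass.

1. Run your formula at 100% labeling. Expect the lightest peak at the unlabeled monoisotopic mass plus 1.0033548 Da times the carbon count plus 0.9970349 Da times the nitrogen count.
2. Cross-check your 99% centroids against js-emass.
3. If either discrepancy reaches about 1 ppm, adopt js-emass and rerun step 1 before suspecting the spectrometer.
4. Calibrate to 1 ppm and accept only matches that close. Search both enrichments in 0.1-point increments for the lowest root-mean-square intensity error.

The approach is established for E. coli ubiquitin, so confirm on your protein that large, intense peptides agree with the intact fit. Discard grid-edge minima, and report the shared best pair, or a range if no single pair fits.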